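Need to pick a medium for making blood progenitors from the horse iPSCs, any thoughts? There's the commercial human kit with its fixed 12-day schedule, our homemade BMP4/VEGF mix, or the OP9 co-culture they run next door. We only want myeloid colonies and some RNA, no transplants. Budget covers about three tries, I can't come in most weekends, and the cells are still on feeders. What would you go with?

I'd go with OP9. It takes iPSCs straight from feeders, needs little feeding, depends less on human cytokines working in horse, and has experienced people next door. Equine blood differentiation isn't well established, so treat the first run as a pilot.

Ask for their OP9 cells and tested serum lot. Overgrow the stroma on gelatin for about four days past confluence, then lift the iPSCs as small clumps with collagenase and let them settle to shed most feeders. Add roughly a million cells per 10 cm dish in alpha-MEM with 10% FBS and 100 µM monothioglycerol, without LIF or FGF2. If your line relies on doxycycline, withdraw that too. Start on a Thursday, replace the medium on Friday with 20 ml, then do half changes on Mondays, Wednesdays and Fridays. Harvesting on days 6, 8 and 12 keeps everything on weekdays and allows for horse cells running earlier than human ones.

Collect both floating and adherent cells, using collagenase followed by trypsin, and let the stroma stick to plastic for 30 to 45 minutes. Plate 50,000 to 200,000 unsorted cells per dish in methylcellulose with SCF, IL-3, IL-6, GM-CSF and G-CSF, and score at 10 to 14 days. Use equine IL-3 and GM-CSF if available, since these cross species poorly. Test the methylcellulose on horse marrow mononuclear cells first, or a blank plate won't tell you which step failed. For RNA, use horse-specific primers and include an OP9-only control.

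Spend the second try on the best harvest time, adding BMP4 and VEGF if the yield was thin, and save the third for a repeat. If OP9 gives nothing, switch to EBs in your homemade mix, with about 20 ng/ml BMP4 and 50 ng/ml each of VEGF and SCF. That route is also better if you need RNA free of mouse stroma. Sample it early, because in attached dog EBs, primitive-like progenitors can peak around days 6 to 7 and be gone by day 9, even as floating cells keep increasing. Horse timing may differ, so plate EBs on a Wednesday and set up colony assays daily on days 5 to 9 (Monday to Friday), plus day 12. I'd only buy the kit once the line grows well feeder-free, as it's expensive and timed for human cells.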